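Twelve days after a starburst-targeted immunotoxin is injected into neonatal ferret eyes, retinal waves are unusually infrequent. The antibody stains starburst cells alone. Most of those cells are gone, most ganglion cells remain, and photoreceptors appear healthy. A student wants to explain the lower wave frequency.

1. How do such lesions arise? Vulnerable living cells internalize the conjugate and die. Staining cannot predict them all, and horizontal cells may be depleted as severely as starbursts.

2. What should the student measure? Because collateral damage is poorly characterized, she should examine every layer in vertical sections, using ChAT and calbindin or calretinin. Each class, including horizontal cells, needs its own loss estimate: 1 − (treated density / control density).

3. What if horizontal cells are also scarce? She should confirm with another marker and attribute the rarer waves to treatment, leaving the starbursts' role undecided.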